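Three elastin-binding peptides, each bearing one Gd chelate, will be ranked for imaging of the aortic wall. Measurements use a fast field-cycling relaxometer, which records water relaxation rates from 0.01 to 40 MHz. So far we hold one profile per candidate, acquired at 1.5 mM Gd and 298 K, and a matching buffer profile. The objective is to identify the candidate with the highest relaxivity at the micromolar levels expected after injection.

The conventional analysis would subtract the buffer profile, divide by 1.5 mM and rank the curves. That could simply reward the peptide that self-associates most, since assemblies tumble slowly and may roughly double r1 before dispersing on dilution. Sampling many fields at one concentration cannot establish the dilute value.

We will therefore measure each candidate at 20 MHz at 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd, as solubility allows. Stocks will be assayed, and the blank and two lowest levels will be prepared in triplicate. The outcome for each sample will be its buffer-subtracted rate in s⁻¹ divided by its concentration in mM, displayed with error bars on a logarithmic concentration axis.

A candidate will receive one relaxivity only if these outcomes agree within error. Otherwise we will report its curve and rank it by its dilute plateau. Lacking a plateau, its lowest reliable value will count as a probable upper bound.

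Association is documented for few such peptides and will not be presumed. A hump developing toward 40 MHz in the concentrated profiles would support it indirectly.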